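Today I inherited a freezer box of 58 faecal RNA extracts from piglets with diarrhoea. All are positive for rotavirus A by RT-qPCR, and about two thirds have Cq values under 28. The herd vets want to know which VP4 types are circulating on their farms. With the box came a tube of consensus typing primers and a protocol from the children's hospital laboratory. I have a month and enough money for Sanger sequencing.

Before booking the sequencing, I need to ask which viruses these primers were built for. It is tempting to run the box and expect trouble only from weak extracts. But a pair established on children's strains may fit pig lineages badly, and plenty of RNA will not reliably compensate. Avian-validated influenza primers can miss most European pig swabs in much the same way. I could end up reporting only the types that resemble human strains.

Making one pair ever more degenerate would leave less of each useful variant. I would rather give each pig lineage a pair that fits.

1. I'll download recent regional porcine VP4 sequences, align each lineage separately, and map the hospital primers onto them, paying particular attention to the 3′ ends.
2. Unless they fit throughout, I'll design one pair per lineage around a shared informative stretch of roughly 200 bases. I'll allow few degenerate positions, move any badly fitting primer, and confirm that the stretch separates the reference types.
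3. After checking for dimers, I'll pool the pairs in a one-step RT-PCR, starting at 0.2 µM per primer.
4. Rotavirus RNA is double-stranded, so I'll heat-denature and chill it before adding enzyme. I'll follow the kit for reverse transcription and extension, and initially try 45 cycles with annealing at 55°C.
5. I'll run the pool beside the hospital pair on known positives of every lineage, some of my extracts, and blanks.
6. I'll take the better option through the box, gel-purify and sequence the bands, and compare them with references.

If a strong extract fails VP4 but gives another segment, I'll revisit primer fit before repeating it. I have no sound recovery figure for this material, so my budget will be the sample count in each Cq band multiplied by its pilot success rate. Assignments from short fragments will stay provisional, and anything unusual will need a longer sequence.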